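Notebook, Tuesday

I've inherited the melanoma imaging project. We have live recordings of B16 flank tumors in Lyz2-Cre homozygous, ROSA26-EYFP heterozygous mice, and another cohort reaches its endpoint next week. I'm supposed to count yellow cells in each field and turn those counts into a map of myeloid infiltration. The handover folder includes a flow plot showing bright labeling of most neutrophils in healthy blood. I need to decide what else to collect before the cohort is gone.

My map will count only labeled cells, and that blood plot cannot tell me how many I am missing. Labeling can drop sharply inside tumors, even with both Cre copies. In a mammary tumor I would allow for missing about four fifths of neutrophils and half of monocytes, macrophages and CD11b+ dendritic cells. That expectation comes from a single model and reporter, and findings vary between labs, so I need melanoma measurements.

At the imaging endpoint, I'll digest tumors, define populations by surface staining, and only then read their EYFP-positive fractions. A Cre-negative mouse with a tumor will set the background. I'll also run matched blood and lung. Better labeling of lung neutrophils would point to a location effect, and near-total alveolar macrophage labeling would reassure me about the strain.

I'll save sorted bright and dark cells for recombination PCR, since darkness could mean either no excision or weak fluorescence. If coverage is poor, I'll map total infiltration with antibodies and describe the recordings as showing a labeled subset that may be unrepresentative.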